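A memory researcher would naturally assume that people who do worse with a demonstration hidden have forgotten it. I've been reading that a minority actually reproduce it perfectly, unrewarded choices and all. Nobody knows why, but the group score resembles mild forgetting in everyone.

Mice mislead similarly. When engaged, they tend to change sides after a wrong choice, but when disengaged they stick to one side, and the combined trials suggest that they repeat mistakes. Both summaries blend unlike behaviours.

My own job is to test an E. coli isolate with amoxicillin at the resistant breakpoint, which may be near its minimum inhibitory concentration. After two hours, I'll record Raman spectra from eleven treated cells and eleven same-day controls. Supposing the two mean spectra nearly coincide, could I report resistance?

I'd be inferring what individuals do from a blend, in which subgroups fade or offset each other. My responders could be lost among unchanged cells, as the copiers are in their group. They can also pull against each other like the mouse's states, since amoxicillin can raise nucleic-acid bands relative to protein in some cells and lower them in others. Matching means could therefore come from an inhibited culture.

I couldn't report resistance on that. I'll subtract the control mean from each spectrum and use a radial-kernel classifier, trained on susceptible cells with and without inhibitory doses, so that either direction counts. Resistance requires at least six of eleven votes for "no effect", once known resistant strains have been shown to vote that way.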